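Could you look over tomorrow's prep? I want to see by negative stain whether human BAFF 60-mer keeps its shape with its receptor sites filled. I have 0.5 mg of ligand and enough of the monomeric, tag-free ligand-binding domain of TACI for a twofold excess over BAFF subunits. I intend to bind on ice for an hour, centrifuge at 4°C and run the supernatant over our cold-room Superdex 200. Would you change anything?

Go ahead with the cold spin and load the supernatant as planned. That routine fails when BAFF 60-mer is mixed with the bivalent Fc fusion atacicept, whose complex drops out on ice and must be recovered by warming the pellet. Your TACI domain is monomeric, so it has no Fc and no second arm to link particles, and there is no reason to rearrange the prep. Collect the early peak, verify both proteins on a gel that resolves the small domain, and stain it alongside unbound BAFF.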